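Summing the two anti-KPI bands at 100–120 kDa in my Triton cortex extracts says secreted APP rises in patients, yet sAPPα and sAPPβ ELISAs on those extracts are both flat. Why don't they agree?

Most likely, your two bands aren't just secreted APP. They resemble an sAPPα/sAPPβ doublet, but in cortex anti-KPI can detect a band near 100 kDa that antibodies to neither cleaved end recognise. Its identity is uncertain, possibly immature APP or APLP2, which also has a KPI domain. The upper band can contain both secreted forms plus full-length APP751 and APP770, because Triton solubilises membranes. Neither size nor anti-KPI can distinguish these. For now, describe the result as increased KPI-immunoreactive protein.

The assays also cover different isoforms. Most sAPPα and sAPPβ ELISAs include APP695 products, which are abundant in cortex, so a real rise in soluble KPI forms could be diluted out or offset by a fall in neuronal APP695. Gliosis and neuronal loss could produce exactly that pattern. Less likely, the ELISAs are being flattened by matrix effects or saturation.

First, requantify each band separately on your existing images to see which rises. Confirm their identities with your antibody by co-probing with cleavage-specific anti-sAPPα on a 7.5% gel. Count only the KPI band overlapping the upper sAPPα band as APP-KPI, and record the other as unidentified. The lower sAPPα band comes from APP695, which lacks KPI, so matching it proves nothing.

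Then probe the same extracts with a C-terminal APP antibody such as Y188, ideally in a second colour. Secreted APP lacks the C-terminus, so a matching band that rises in patients points to full-length protein. Because comigration can mislead, the better test is to immunodeplete with the C-terminal antibody, confirm depletion, and blot what remains for KPI.

If you have tissue left, homogenise it without detergent in cold TBS with protease inhibitors, spin at about 100,000 g for an hour, and extract the pellet with Triton. Blot both fractions, confirming that the supernatant lacks full-length APP, and repeat the ELISAs on that supernatant. An upper-band rise confined to the pellet means more membrane-bound KPI-APP. One in the supernatant supports more soluble KPI-APP, which you can confirm by immunoprecipitating with anti-KPI and blotting with antibodies specific for the sAPPα and sAPPβ ends.

Alongside this, check ELISA dilution linearity and spike recovery on a few extracts, aiming for 80 to 120%. Measure GFAP and a neuronal marker too, since a change in cell composition needn't mean that APP processing has changed.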